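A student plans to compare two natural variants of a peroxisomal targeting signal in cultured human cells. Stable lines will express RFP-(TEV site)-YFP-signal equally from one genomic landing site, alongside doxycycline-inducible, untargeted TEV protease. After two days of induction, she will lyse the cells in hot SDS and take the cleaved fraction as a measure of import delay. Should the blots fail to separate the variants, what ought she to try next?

Uneven transfection, the usual suspect in cell culture, does not apply to stable lines with matched expression. More important is that two processes are being treated as mutually exclusive, although one of them moves intact protein complexes. A catalyst caught on its substrate at the moment of transport can be moved too, allowing a single molecule to undergo both fates.

Human peroxisomes import folded proteins with their partners, so a reporter could be both imported and cleaved. Lysis would pool its fragments with those made in the cytosol. Import would be underestimated, and a variant that really slows it might be classed as neutral.

In budding yeast, import does not reliably spare this reporter, probably because TEV travels in with it, and indistinguishable blots can cover about a tenfold difference in import before cleavage. Neither the effect nor its size can be assumed for human cells, but the shared manner of import justifies a check.

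Her next experiment should locate the RFP. Once severed from the signal it cannot be targeted, so diffuse red fluorescence records cutting before import, and punctate red fluorescence records import first. She should adjust induction to cover roughly a hundredfold range of protease, include cells without the protease gene, and collect confocal images. At a shared level where both pools can be quantified, she should outline peroxisomes in the YFP channel and measure B, their background-corrected mean RFP brightness divided by the cytosol's. Import before cleavage is about Bv/(Bv + 1 − v), where v is the peroxisomal volume fraction estimated for her own cells. A difference here, in lines with equal cleavage, would show that the blots had hidden it, and the higher value would identify the faster signal.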